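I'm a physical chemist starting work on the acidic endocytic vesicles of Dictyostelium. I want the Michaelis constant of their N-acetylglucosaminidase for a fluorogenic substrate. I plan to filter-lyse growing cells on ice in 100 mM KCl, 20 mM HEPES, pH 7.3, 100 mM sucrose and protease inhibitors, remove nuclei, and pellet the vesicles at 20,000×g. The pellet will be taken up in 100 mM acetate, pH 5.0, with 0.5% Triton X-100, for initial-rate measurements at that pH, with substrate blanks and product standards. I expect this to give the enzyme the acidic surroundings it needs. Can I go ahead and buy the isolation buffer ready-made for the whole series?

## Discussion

Does the isolation buffer need to keep the vesicles acidic? I do not think so. They may lose their proton gradient on ice without ATP. But Triton will open them later, and the assay buffer will then set the pH around the enzyme. A little carried-over HEPES will hardly move 100 mM acetate.

Could the enzyme be lost during isolation? Some vesicles may break and release it into the supernatant. The salt and sucrose give osmotic support, though, and filter lysis is gentle. A partial loss would lower the maximum rate without changing the Michaelis constant. Brief, cold exposure to pH 7.3 with protease inhibitors also seems unlikely to do much harm. I find no reason to change this buffer.

Will the fluorescence be readable at pH 5? If the product is methylumbelliferone, it is much dimmer there than in alkali. That affects sensitivity, and your product standards and substrate blanks cover the calibration.

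Is the assay buffer itself inert? Here I hesitate. This enzyme recognizes the acetamido group of its substrate. Acetate resembles that group and competitively inhibits some N-acetylglucosaminidases at millimolar concentrations. You would have 100 mM. Would the controls reveal that? No. You could get a clean saturation curve with an inflated apparent Michaelis constant. I do not know how sensitive the Dictyostelium enzyme is, so I regard this as a real risk of uncertain size.

Does that affect the purchase? No, because acetate enters only after the vesicles are pelleted. I am fairly confident that you can buy the isolation buffer for the whole series. My one precaution concerns the assay. On the first preparation, compare saturation curves in acetate and in citrate at pH 5.0 and similar ionic strength. If acetate gives the higher constant, use citrate thereafter.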